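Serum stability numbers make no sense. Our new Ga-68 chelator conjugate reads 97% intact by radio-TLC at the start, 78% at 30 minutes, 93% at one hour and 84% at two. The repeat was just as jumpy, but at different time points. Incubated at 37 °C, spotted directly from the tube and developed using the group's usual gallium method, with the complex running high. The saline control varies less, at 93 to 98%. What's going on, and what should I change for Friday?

My best bet is that serum protein is trapping intact conjugate at the origin, where it reads as free gallium. This varies with spot size and drying, especially if your eluent contains methanol, which precipitates protein. Real gallium loss wouldn't reverse like that.

On Friday, mix the tube at each time point, add 50 µL to 100 µL of cold acetonitrile, vortex and spin at about 12,000 g for five minutes. Spot 2 µL of supernatant in triplicate and develop promptly. Wash the pellet once and count it against the supernatant plus wash, correcting for decay. Transferrin-bound gallium can come down with it, so the supernatant alone flatters stability.

Run free gallium in serum and conjugate in saline through the same workup, and include a time-zero serum sample for baseline recovery. Spot one time point directly in triplicate too, since scatter that disappears after extraction points to protein.

Low counts could also contribute, given the spread in saline. Aim for 10,000 net counts per strip, counting later ones longer, and keep the integration regions fixed.

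If it's still jumpy, use radio-HPLC on the supernatant. If pellet activity climbs, use size exclusion with an EDTA challenge to help distinguish released gallium from protein-bound conjugate.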